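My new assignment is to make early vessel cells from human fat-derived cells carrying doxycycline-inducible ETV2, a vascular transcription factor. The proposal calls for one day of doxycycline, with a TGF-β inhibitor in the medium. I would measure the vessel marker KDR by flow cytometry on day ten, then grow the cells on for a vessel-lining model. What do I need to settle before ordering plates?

I need to settle how long ETV2 stays on. In some human fat-derived cultures, ten days of ETV2 plus TGF-β inhibition turns on KDR in about half the cells, and withdrawal afterward improves maturation. If ours behave similarly, testing only one day could miss a productive schedule.

I'll split one batch into uninduced cells, a one-day pulse, ten days followed by withdrawal, and ten days with induction continued. On day ten and at a shared later harvest, I'll measure viability, KDR and a mature marker such as von Willebrand factor.

I'm keeping the pulse because more induction isn't always better. In zebrafish embryos with body-wide, heat-inducible Etv2, four inductions 12 hours apart erase the muscle-to-vessel response that one produces.

My benchmate asks, "What makes the fish lose it, and would knowing change your plan?"

It could be suppression of vessel identity or plain injury, and that remains open. My plan holds either way, since I'm measuring both identity and survival. I'll order plates for all four arms and adopt whichever gives the most viable, maturing vessel cells.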